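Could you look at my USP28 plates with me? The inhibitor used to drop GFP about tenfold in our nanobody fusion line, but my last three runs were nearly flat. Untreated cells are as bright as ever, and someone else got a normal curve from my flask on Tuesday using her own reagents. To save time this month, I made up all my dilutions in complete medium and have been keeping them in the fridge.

The stored dilutions are the likeliest culprit. Your colleague's normal curve shows that the cells still respond, and the trouble fits your change in preparation. In cold complete medium, an inhibitor can precipitate, stick to plastic or degrade, leaving much less active drug than you intended.

Discard them and go back to the DMSO stock, checking that it is fully dissolved. Make the serial dilution in DMSO, then dilute into warm medium just before dosing and mix promptly. Keep DMSO equal in every well, ideally around 0.1%, and use your usual treatment time.

On the next plate, run fresh curves from your stock and hers side by side, using the same medium. If both give the tenfold drop, storage was the problem. If only hers works, replace your stock from powder. Should both be flat, repeat with her medium and compare your dilution calculations and dosing steps. I would exclude the three flat runs and repeat any other experiments that used those dilutions.

You can still save the time by preparing the whole series at 1,000 times final concentration in dry DMSO and freezing single-use sets in tightly sealed strips at -20 or -80 °C. Let each set reach room temperature before opening to keep water out, then add 1 µL per mL of medium.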